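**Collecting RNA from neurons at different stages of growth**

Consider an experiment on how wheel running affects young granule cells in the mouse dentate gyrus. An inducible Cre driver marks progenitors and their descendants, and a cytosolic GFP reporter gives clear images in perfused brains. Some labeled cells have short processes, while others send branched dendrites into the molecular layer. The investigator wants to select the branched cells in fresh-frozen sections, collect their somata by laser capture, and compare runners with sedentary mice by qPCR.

Label these cells with a fluorophore fused directly to a multipass transmembrane protein, such as ChR2-YFP or eNpHR3.0-YFP, with no intervening 2A or IRES. These fusions still outline dendrites after drying and dehydration. Cytosolic GFP vanishes from air-dried sections within minutes, apparently escaping through freeze-damaged membranes. Perfused tissue conceals this loss.

Aim to label about 10% of cells. Air-dry 10–12 µm sections for five minutes. Just before capture, immerse them in 75%, 95% and 100% ethanol for 30 seconds each, then xylene for one minute. Identify dendrites at 40×, capture promptly, and lyse within an hour. Pool 100–300 somata and amplify before qPCR.

The evidence for retention is qualitative, so rehearse on unfixed tissue and check reporter mRNA enrichment over unlabeled neighbors. Consider also whether the opsin could alter your transcripts.

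When somata alone suffice, first pilot your existing EGFP or tdTomato with different handling. Embed tissue fresh, barely warm sections onto precooled slides, and keep them frozen until a rapid passage through 70%, 95% and 100% ethanol and xylene.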